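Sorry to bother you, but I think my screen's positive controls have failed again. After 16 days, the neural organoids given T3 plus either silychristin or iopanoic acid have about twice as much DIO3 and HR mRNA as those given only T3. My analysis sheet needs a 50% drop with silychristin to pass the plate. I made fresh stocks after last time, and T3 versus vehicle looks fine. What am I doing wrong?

Probably nothing. I think the pass rule is wrong for a 16-day exposure. Iopanoic acid blocks T3 breakdown by DIO3, so higher DIO3 and HR mRNA is expected. Silychristin blocks MCT8, yet with chronic dosing it can raise them too. T3 may still enter through other transporters, though why expression rises is unclear. Confirm inhibition by measuring T3 clearance instead.

1. Measure T3 in fresh and spent medium across one 48 to 72 hour feeding interval, including organoid-free wells. Calculate depletion as 1 − (T3 with organoids / T3 without). Both inhibitors should reduce it. Check organoid size and apoptosis, since tissue loss does too.
2. ELISA will do, but LC-MS/MS is best because it also measures 3,3'-T2 and its product 3'-T1. Iopanoic acid should shift their balance strongly toward T2, while silychristin should barely change it.
3. If silychristin doesn't reduce depletion, check that solvent and T3 doses match across groups, then test your stock in a brief uptake assay in MCT8-expressing cells. Short organoid exposures are a poor check, as transcript changes can be flat or inconsistent.

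Keep both runs, and ask whoever owns the sheet whether the 50% rule came from a short uptake assay. If reduced clearance holds up, agree on a new rule before the next plate, requiring clear T3 induction and reduced depletion with the inhibitors. Set cutoffs from pilot batches of each line at your doses, and treat a further mRNA rise as supporting evidence. Make sure the sheet flags increases for test compounds too, or you could miss real hits.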